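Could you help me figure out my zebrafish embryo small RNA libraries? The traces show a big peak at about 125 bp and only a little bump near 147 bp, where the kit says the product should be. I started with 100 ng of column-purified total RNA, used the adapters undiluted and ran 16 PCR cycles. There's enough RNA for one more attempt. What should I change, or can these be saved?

The 125 bp peak is almost certainly adapter dimer, and the 147 bp bump is probably real library, so try rescuing these before using your remaining RNA.

Run them on a 6% native TBE polyacrylamide gel and cut out roughly 140 to 160 bp, which includes piRNAs. Elute overnight, precipitate with glycogen and check the trace again. Beads separate these sizes poorly. Pooling indexed libraries first helps recovery, and if yield is low, you can add four to six cycles with the outer P5 and P7 primers. Aim for under 5% dimer, since it clusters preferentially, and confirm miRNA content with a shallow run.

If you need to remake them, I'd address these points:

1. Check that your purification retained small RNAs. Many standard column protocols lose much of the RNA below 200 nt. Look up the protocol you used, or test a little RNA by small RNA chip or miRNA qPCR. If that fraction is gone, you need fresh embryos and a miRNA-retaining extraction.

2. Dilute the adapters. Excess adapter is the likeliest cause at 100 ng. Follow the kit's low-input recommendation, typically twofold to fourfold, for both adapters and, where specified, the RT primer. Use more RNA if you have it.

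3. Keep PCR at about 15 cycles. Your 16 was reasonable, and adding more will amplify the dimer too. Plan on gel purification again.

4. Allow for embryo stage. Very early embryos contain little miRNA until miR-430 rises around genome activation, so a small miRNA peak may be partly biological, with piRNA products nearer 153 bp.

Before committing the last aliquot, rehearse with 100 ng of a control RNA known to contain miRNAs, alongside a water blank. If the control also gives mostly dimer, replace the ligases and adapters or switch to a kit with dimer suppression, such as QIAseq miRNA or NEXTFLEX.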